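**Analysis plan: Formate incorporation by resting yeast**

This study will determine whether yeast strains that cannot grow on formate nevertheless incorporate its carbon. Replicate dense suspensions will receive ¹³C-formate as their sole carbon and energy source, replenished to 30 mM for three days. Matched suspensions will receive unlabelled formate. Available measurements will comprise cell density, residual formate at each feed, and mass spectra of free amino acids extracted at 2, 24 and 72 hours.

**Primary endpoint.** Assimilation will be judged at 24 hours. The final harvest could understate it, because free pools can lose label despite replenishment, probably as starving cells stop assimilating and recycle unlabelled biomass. A weak 72-hour signal will neither overturn an earlier positive nor be averaged with it.

**Early harvest rule.** Every 5 to 12 hours, we will divide the concentration decrease since the last feed by elapsed time and cell density. A sharp slowdown will bring the primary harvest forward.

**Calculation.** Areas will be corrected for natural isotopes, excluding the metabolite's own carbons, and converted to fractions. A positive requires an M+0 decrease from controls exceeding both control error and replicate variation. Only fragments with controls within 5% of theory are eligible.

**Interpretation.** Serine and methionine take priority. Label outside the carboxyl carbon will support direct incorporation over ¹³CO₂ refixation.

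**Secondary times.** The 2-hour extracts will indicate entry points. Because the 24-hour choice rests on little evidence and may vary with preculture, the 72-hour extracts will quantify any decline.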